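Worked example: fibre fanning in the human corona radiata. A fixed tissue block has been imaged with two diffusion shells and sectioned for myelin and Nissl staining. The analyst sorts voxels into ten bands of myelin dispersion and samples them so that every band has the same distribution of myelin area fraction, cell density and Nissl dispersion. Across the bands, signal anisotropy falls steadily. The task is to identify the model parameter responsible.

An ordinary regression on myelin dispersion is sufficient. Such a slope misleads when myelin thins as fibres spread, because the accompanying shift in spherical mean favours an exchange of intra-axonal for extra-axonal space. In this sample every band has the same myelin content, so there is no such trend to inherit.

Regress each shell's l=0 and l=2 invariants on centred dispersion, with an intercept for baseline. Scale the slopes by the 0.1th to 99.9th percentile range to obtain Δy, and bootstrap its covariance C. Use roughly 20,000 prior simulations to learn each candidate change's derivative mean μ and covariance Σ at that baseline. Integrate the likelihood N(Δy; aμ, a²Σ + C) over signed size a, and normalise across candidates.

Falling anisotropy with steady means can be read directly as orientation dispersion. As always, compare the predicted and observed patterns before quoting a probability, since the scoring is only lightly validated and merely ranks the candidates offered. Unstained features, such as unmyelinated axons, remain outside the analysis.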